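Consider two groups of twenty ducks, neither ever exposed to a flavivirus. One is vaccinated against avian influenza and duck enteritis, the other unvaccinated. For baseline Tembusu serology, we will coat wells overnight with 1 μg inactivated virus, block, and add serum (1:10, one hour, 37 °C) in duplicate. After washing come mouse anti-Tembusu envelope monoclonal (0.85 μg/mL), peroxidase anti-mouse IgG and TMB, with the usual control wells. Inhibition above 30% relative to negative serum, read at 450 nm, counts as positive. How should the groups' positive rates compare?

A positive result in this blocking assay requires something in the serum to occupy or obscure the monoclonal's envelope epitope and remain there through washing. Serum diluted 1:10 contains roughly 0.5 mg/mL immunoglobulin, about 600 times the monoclonal concentration. Assuming 100 μL volumes, that is about 50 μg of duck antibody against 85 ng of monoclonal and at most 1 μg of coated virus.

That excess raises the possibility that vaccine-induced antibodies could block nonspecifically. If they made up a few percent of the immunoglobulin, there would be around a microgram per well, enough to matter if they bound. However, influenza virus is an orthomyxovirus and duck enteritis virus is a herpesvirus, and neither has surface proteins antigenically related to the flavivirus envelope. The serum is also washed away before the monoclonal is added. Weakly attached antibodies typically dissociate in seconds to minutes, whereas a good monoclonal binds and stays throughout its incubation. Persistently masking about a third of its sites this way is unlikely.

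Vaccination could also raise antibodies against egg or cell components shared with the coating preparation. These would mostly bind contaminants rather than the envelope epitope, and the anti-mouse conjugate should barely detect them. General effects of concentrated serum should largely cancel, because inhibition is calculated against negative serum at the same dilution. Vaccination changes total serum protein too little to make a 30% signal loss plausible.

Both groups should therefore have the same positive rate, at or near zero out of twenty, with inhibition values scattered around zero and generally well below the cutoff. An isolated borderline serum would merit retesting, but no excess of positives is expected among the vaccinated ducks.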